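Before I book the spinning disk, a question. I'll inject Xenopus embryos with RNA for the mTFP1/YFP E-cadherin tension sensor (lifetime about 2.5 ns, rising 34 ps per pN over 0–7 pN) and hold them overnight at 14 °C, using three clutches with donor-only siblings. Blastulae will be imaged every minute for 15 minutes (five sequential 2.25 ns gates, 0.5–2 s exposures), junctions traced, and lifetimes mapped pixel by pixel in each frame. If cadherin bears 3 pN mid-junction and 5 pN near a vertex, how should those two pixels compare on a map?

Those 2 pN amount to only 68 ps, under 3% of the lifetime, so I'm wondering about photon counts. With perhaps 1,000 photons per pixel, gated imaging gives roughly 100–150 ps of noise, equivalent to 3–4 pN. Resolving your difference convincingly would take roughly 50,000 photons at each location, which is unlikely for single pixels at those exposures. Movement between gates adds further error.

So the vertex should average 68 ps longer, but on one map the pair could be reversed about a third of the time. Pool vertex and mid-junction regions across frames and embryos, and analyse the donor-only siblings identically to see what difference you can resolve.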